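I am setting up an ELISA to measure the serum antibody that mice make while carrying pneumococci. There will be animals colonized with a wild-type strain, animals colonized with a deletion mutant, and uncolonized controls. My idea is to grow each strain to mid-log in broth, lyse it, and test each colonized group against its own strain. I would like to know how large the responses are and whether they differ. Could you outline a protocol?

Add a coating made from biofilms of a strain that forms them well. Serum IgG and IgA from colonized mice generally react weakly with mid-log broth lysate and more strongly with biofilm lysate, so your current design is set to understate the responses.

Loading equal protein will not repair this, because equal totals can contain different amounts of each antigen. The gap probably arises because pneumococci live as biofilms in the nose and elicit antibodies to proteins that are scarce in broth, although the greater age of biofilm cultures could also explain it. The procedure is the same either way.

1. Examine your wild type by crystal violet staining. If there is little biofilm, include a strong former such as TIGR4. This requirement concerns the coating strain, and mice carrying a poor former can still react strongly with a good former's biofilm lysate.
2. Make a 1:100 dilution of culture in Todd-Hewitt broth with yeast extract. Keep it in a 100 mm polystyrene dish at 37°C under 5% CO₂ for 24 hours.
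3. Wash the layer on the dish twice, gather it into 1 mL PBS and centrifuge it.
4. Grow a separate broth culture and harvest it when the optical density reaches 0.3–0.5.
5. Lyse the two preparations with detergent in exactly the same way, and determine their protein concentrations.
6. Dilute each to 2 µg/mL in PBS and coat separate wells overnight at 4°C.
7. Block as usual, apply each serum at 1:1,000 to every coating, and detect bound antibody.

Drop the idea of pairing each group with its own strain, since that changes the serum and the antigen together. Put all three groups on the same coatings, wild-type lysate included, and show the broth and biofilm comparisons side by side.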